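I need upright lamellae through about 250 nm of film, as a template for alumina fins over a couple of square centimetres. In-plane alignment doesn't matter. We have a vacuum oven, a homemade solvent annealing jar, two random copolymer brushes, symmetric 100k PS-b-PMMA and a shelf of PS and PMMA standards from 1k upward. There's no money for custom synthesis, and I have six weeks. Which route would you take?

I would thermally anneal on a brush, blending in your short homopolymers to speed ordering. The film is five or six periods thick, so the main risk is lamellae tilting or losing continuity inside it. A solvent jar adds variables you have little time to control.

1. In week one, graft both brushes onto freshly cleaned silicon at 170 °C for 48 hours under vacuum, then rinse in toluene. Check for fingerprints with neat films of about 40 to 100 nm, but keep both brushes. Blends rich in 1k homopolymer can give upright lamellae through your thickness even on about 70% styrene, above the usual 55 to 60%. The short chains probably seek the substrate, and upright lamellae let both kinds reach it. This may not hold for your symmetric diblock, so choose using the actual blend.

2. In week two, prepare neat diblock and blends with 20 and 40 wt% total homopolymer, split equally between PS and PMMA of about 3k, plus a 50 wt% blend using 1k. The 1k standards are more likely to evaporate, while long chains swell the period and can separate. Start near 5 wt% solids in toluene and adjust the spin speed for 250 nm.

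3. Anneal each on both brushes at about 210 and 230 °C for an hour under vacuum, where the free surface is close to neutral. Use a preheated metal block, cool before venting, and check for thickness loss.

4. In week three, judge them by cross-sectional SEM, because surface fingerprints can hide flat layers underneath. Take the brush and lowest homopolymer loading that give continuous upright lamellae.

5. Use weeks four and five for conversion, leaving one spare. Assuming you have ALD access, infiltrate the PMMA with trimethylaluminium and water at about 90 °C. Start with five to ten cycles, using exposures and purges of ten minutes or more, and check that alumina reaches the bottom. Book that time now, and test early, since diffusion limits the depth and short homopolymers may change the uptake.

6. Remove the polymer with gentle oxygen plasma, avoiding wet steps that could collapse the fins.

If neither brush gives upright lamellae at full thickness, graft mixtures of the two. If your oven stops at 200 °C, try the blends overnight. Only if those fail would I try the jar, using THF, rapid drying and a short bake.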